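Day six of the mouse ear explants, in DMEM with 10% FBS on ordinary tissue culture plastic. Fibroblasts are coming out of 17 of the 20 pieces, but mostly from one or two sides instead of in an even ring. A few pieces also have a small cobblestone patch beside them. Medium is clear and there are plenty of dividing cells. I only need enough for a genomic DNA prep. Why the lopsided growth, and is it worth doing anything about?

Lopsided outgrowth is normal and needs no fixing. Cells leave where a cut edge touches the plastic, and ear pieces rarely lie flat. The cobblestone patches are almost certainly keratinocytes, which fade with passaging in this medium and carry the same genome anyway. With 17 of 20 growing, you're doing well.

1. Keep feeding gently every two to three days, without moving the pieces.
2. Trypsinise when the outgrowths are broad and dense, probably around days 10 to 14, leaving the tissue behind.
3. Wash in PBS and extract, or freeze the pellet. A million cells gives roughly 5 µg of DNA, and far fewer will do for PCR.

If you need more, replate everything into a T25 for a few days, and harvest early, as mouse fibroblasts senesce within several passages.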